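A nearly blank chromatogram suggests that a bacterial reactor has released no peptide. Yet with leaky *E. coli*, a gel of the same liquid treated with detergent can reveal plenty. The product is probably enclosed in membrane vesicles that withstand the acid extraction used before chromatography.

Fading RNA staining in a regrowing tadpole tail likewise suggests that a gene is switching off. But the notochord, the tail's supporting rod, admits reagents readily when freshly cut and poorly once healed. In both cases, an enclosure can decide the reading before the contents are ever tested.

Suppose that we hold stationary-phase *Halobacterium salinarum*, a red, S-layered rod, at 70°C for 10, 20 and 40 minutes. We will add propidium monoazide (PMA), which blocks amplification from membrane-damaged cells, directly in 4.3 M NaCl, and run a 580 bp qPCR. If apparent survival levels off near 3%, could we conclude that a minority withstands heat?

This assay also needs access to something enclosed. The DNA corresponds to the peptide or RNA, and the protein S-layer, apparently, to the vesicle or sealed rod. Dead cells that escape the dye are scored as living. Salt weakens PMA as well, and fully killed cells in brine shift by only about 5 cycles. A 3% plateau is therefore just what background would give.

Detergent or digestion would be unsuitable here, because living membranes must come through unharmed. Instead, transfer the cells to 2 M NaCl, 25 mM KCl and 15% sucrose, where the sugar supports them at reduced salinity. Disaggregate the S-layer with 5 mM EDTA for 10 minutes, confirm that unheated rods have become spheres, and treat with 50 µM PMA.

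Retain the 580 bp target. Together these measures suppress dead-cell signal by over 10 cycles, against about 6 without EDTA and 3 with a short target. Interpret a plateau only when live controls barely shift and killed controls put the background below 0.1%.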